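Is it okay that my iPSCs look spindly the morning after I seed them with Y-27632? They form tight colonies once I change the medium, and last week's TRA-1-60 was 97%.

Yes, that's normal. Y-27632 inhibits ROCK and relaxes the actomyosin tension that keeps colonies compact, so the cells spread out and send out thin projections, especially when seeded singly or sparsely. Tightening up after the medium change is just what they should do, and with 97% TRA-1-60 there is no reason to suspect differentiation.

Carry on as you are. The usual routine is 10 µM at seeding, followed by medium without it at about 24 hours, and the colonies generally regain smooth edges over the next day or two. Sparse wells often look spikier and take a little longer because the cells have fewer neighbors to join. If you ever want to skip the inhibitor, passaging as small clumps with 0.5 mM EDTA usually works without it, but keep it for single-cell seeding and thawing.

Judge morphology and take any pictures at least 48 hours after washout, when the colonies give a fair picture of the culture. It would only be worth another look if flat or elongated cells persisted for several days without the inhibitor or increased from one passage to the next.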